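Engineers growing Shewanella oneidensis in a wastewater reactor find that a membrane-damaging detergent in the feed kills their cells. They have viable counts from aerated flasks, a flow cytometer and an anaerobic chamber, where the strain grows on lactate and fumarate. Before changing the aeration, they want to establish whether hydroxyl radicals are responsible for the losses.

The natural first move is to add dipyridyl and dismiss radicals if survival does not improve. That reasoning has three links: chelation restrains iron, restrained iron yields fewer radicals, and fewer radicals mean less death. Counts report only the outcome, so they test the last link only when the earlier ones hold and nothing else does harm.

During membrane damage, however, dipyridyl can push radical signal, DNA breaks and lethality upward despite being benign alone. How often is unknown, and some membrane agents show ordinary protection, so check this detergent.

It follows that you must observe the intermediate during co-treatment. Give three independent cultures solvent or detergent, each with 0, 250 and 500 µM dipyridyl. Read hydroxyphenyl fluorescein against unstained controls, and calculate log10(count without detergent / count with detergent) per dose. A joint decline implicates radicals tentatively. Continued killing at background fluorescence suggests they are dispensable. Unsuppressed fluorescence leaves the chain untested.

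Then bypass chelation by comparing both measurements in air and in purged medium inoculated from anaerobic starters. Full anaerobic killing rules out a requirement for reactive oxygen, though it may still contribute in air.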